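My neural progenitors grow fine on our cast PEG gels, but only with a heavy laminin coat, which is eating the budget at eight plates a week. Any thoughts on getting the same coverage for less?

My best bet is to attach the laminin covalently. PEG resists protein adsorption, so most of your heavy coat probably leaves with the rinse. I would try these in order:

1. Couple it to your existing gels. Cover them with fresh sulfo-SANPAH at 0.5 to 1 mg/mL in HEPES at pH 8.5, expose to 365 nm light for 5 to 10 minutes, rinse quickly, and add laminin overnight at 4 °C. Avoid Tris, which competes and is present in many laminin stocks. If coupling is poor and your gels are acrylate based, tether it using acrylate-PEG-NHS instead.

2. Cut the volume. Invert each gel onto a drop on sterile Parafilm, using about 30 to 50 µL per square centimetre, so you stop coating the well too.

3. Replace some laminin with tethered peptides. About 1 mM RGD plus a laminin-derived adhesion peptide is a reasonable start, although results vary between lines.

Run one plate with coupled laminin at 5, 10 and 20 µg/mL against your current coat. Choose the lowest dose that holds coverage for your full culture period, and check nestin and SOX2 before switching. If coupling disappoints, try a poly-L-ornithine undercoat, which is cheap but less dependable on PEG than on plastic.

Thaw laminin slowly at 4 °C and keep single-use aliquots, since warming can gel it and waste the stock.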